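How can a count be clean, repeatable and wrong? Transfer activated, tumour-specific CD4 T cells into a mouse with tumours, and a week later count them by their CD4 surface protein. Many may now lack it, so every replicate comes out low. An inherited marker that distinguishes donor from host shows that the missing cells are there. Whenever admission depends on a trait that only most true cases have, the same minority is excluded each time, and repetition cannot expose the loss.

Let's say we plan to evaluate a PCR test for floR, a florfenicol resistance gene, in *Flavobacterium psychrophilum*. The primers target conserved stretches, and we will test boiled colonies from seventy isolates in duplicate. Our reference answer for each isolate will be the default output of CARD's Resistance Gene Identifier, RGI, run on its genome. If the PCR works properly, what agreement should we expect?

Our reference has an admission rule of its own, so it too can exclude one kind of true case consistently. Clearing a bitscore cutoff is the equivalent of displaying CD4, and the PCR, like the inherited marker, may recognise what the rule leaves out. If the panel includes a low-scoring variant, expect apparent false positives. We would understate specificity and might abandon a good assay.

How often that happens is unknown, but in this species an intact floR with 99% protein identity can score as Loose and vanish from default output. So build the reference with `--include_loose`. Screen hits initially for at least 80% identity and 80–120% of reference length, and verify that most of the reference aligns. Put all seventy genomes through ResFinder too, allowing imperfect matches, and align any disputed gene directly before charging the PCR with an error.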